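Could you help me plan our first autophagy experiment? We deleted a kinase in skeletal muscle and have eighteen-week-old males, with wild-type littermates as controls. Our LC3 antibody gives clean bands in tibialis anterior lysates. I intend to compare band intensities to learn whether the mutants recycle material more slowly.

Band intensity alone cannot separate formation from clearance, so compare how far LC3-II rises over vehicle after colchicine. Give 0.4 mg/kg intraperitoneally at 0 and 24 hours, and harvest at 48 hours. Fed mice usually respond, which can expose a genotype difference without fasting. Some laboratories get no response, however, so confirm it in your fed wild types first. Should that fail, or should you want induced flux, add matching groups fasted during treatment, with approval, monitoring and the shortest effective fast. Never compensate with extra colchicine, as 0.6 mg/kg can be fatal.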